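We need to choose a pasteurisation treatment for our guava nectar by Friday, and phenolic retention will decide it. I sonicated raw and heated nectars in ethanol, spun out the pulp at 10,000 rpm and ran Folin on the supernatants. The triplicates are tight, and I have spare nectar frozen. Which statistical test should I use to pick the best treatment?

Before ranking treatments, check what you discarded with the pulp. Clarifying first can lower Folin values by up to roughly a third, and unequal losses could reorder your treatments despite tight triplicates. Evidence across juices is limited, so re-extract each nectar and split it. Process half as before. React the other half resuspended and cloudy, filter through 0.22 μm Nylon 66, and read promptly at 760 nm, treating standards and blanks alike. Unless the gaps are negligible, calculate retention from the cloudy reactions, then compare treatments by ANOVA across independent batches.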